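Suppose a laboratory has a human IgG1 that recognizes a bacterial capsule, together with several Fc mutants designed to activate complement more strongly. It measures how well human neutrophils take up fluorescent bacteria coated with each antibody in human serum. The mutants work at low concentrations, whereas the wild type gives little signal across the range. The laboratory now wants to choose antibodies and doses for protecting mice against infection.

Question 1. Does the result mean that the wild type will fail in mice?

No. The animals supply their own complement, with which the wild type may drive phagocytosis and protect. Human serum can thus make the mutants' lead look far larger than it will be in mice.

Question 2. What should the selection assay include?

It should include 2.5% serum from the intended mouse strain, usually enough even with human neutrophils, beside 2.5% IgG/IgM-depleted human serum. Titrate all antibodies twofold from about 8 µg/mL in both. Give each serum no-antibody and irrelevant IgG1 controls, and repeat every candidate with heated serum (56°C, 30 minutes) to test complement dependence.

Question 3. How should the curves guide the animal work?

Using raw fluorescence within each serum, divide the wild-type concentration by the mutant concentration producing the same uptake. Choose from the mouse curves, expecting a smaller effect if that ratio drops. The ranking need not reverse. Since the supporting evidence covers just one antibody and its variants, check by giving mice the wild type at equal and tripled doses.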